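To find protein domains that switch genes on, malaria researchers fuse candidates to TetR, a DNA-binding protein, and measure a reporter gene. In a rodent malaria parasite, however, TetR alone can drive the reporter, by an unknown mechanism, so an idle domain can look active.

To test inhibitors, cell biologists tether an enzyme to a fluorescent protein that it rescues from destruction. A tight tether preserves the fluorescence even with a dead enzyme, possibly by shielding, so the signal overstates catalysis.

In both, putting the agent in place produces the signal expected of its activity.

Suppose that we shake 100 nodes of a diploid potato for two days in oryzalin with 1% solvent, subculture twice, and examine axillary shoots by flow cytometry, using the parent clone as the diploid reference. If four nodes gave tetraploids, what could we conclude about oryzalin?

Here too, the method of placement goes untested.

| Part | Parasite | Inhibitor assay | Potato |
|---|---|---|---|
| Credited | Domain | Catalysis | Oryzalin |
| Also present | TetR | Tethered protein | Solvent and shaking |
| Fair baseline | TetR alone | Tethered dead enzyme | Drug-free shaken nodes |

The match is one of logic, and it warns that 4% may overstate the drug's effect. Whether potato doubles under handling alone must be measured.

Axillary shoots of one diploid shrub can become tetraploid or mixoploid after mere shaking with solvent. Conclude, therefore, that tetraploids were recovered and that oryzalin's contribution is unknown. To settle it, repeat with 100 concurrent solvent-only nodes, handled identically and scored for both survival and ploidy. Credit the drug only if its yield is higher by Fisher's exact test.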